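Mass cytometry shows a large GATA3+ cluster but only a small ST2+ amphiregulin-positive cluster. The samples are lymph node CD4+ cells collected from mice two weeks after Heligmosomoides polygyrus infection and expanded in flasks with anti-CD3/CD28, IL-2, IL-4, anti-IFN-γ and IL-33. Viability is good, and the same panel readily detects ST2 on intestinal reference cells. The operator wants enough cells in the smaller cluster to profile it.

The likely cause is anti-CD3/CD28. In Th2 cells already primed by helminths, it depresses ST2+ frequency and absolute yield, and IL-33 cannot overcome it.

To fix this, restart with freshly isolated CD4+ cells at 0.5 million/mL in uncoated vessels. Grow them for five days in complete RPMI supplemented only with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Neither IL-4 nor anti-IFN-γ is required. Optional TSLP increases output only when paired with IL-25, both at 25 ng/mL.

Confirm the fix by counting GATA3+ST2+FOXP3− cells against a parallel antibody-stimulated flask.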